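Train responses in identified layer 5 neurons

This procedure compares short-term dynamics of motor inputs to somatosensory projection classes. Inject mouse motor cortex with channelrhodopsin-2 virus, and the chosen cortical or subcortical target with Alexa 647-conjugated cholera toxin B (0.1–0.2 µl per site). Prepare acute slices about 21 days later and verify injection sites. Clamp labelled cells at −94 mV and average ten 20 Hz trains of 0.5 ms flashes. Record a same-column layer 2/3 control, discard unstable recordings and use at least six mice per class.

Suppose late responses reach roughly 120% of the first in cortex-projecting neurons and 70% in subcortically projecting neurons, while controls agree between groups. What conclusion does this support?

My first question is whether the light could create this difference. Channelrhodopsin-2 desensitises during trains, and illuminating terminals directly can raise release probability and exaggerate depression. That makes me cautious about treating 120% and 70% as the values natural spikes would produce. To explain the gap, though, the distortion would have to differ substantially between the two groups. They share the opsin, expression time and flash protocol, and their same-column layer 2/3 controls agree, so a systematic difference in expression or stimulation is unlikely.

Next I wonder whether the recorded cells could express the opsin themselves, since some somatosensory neurons project to motor cortex and could take up virus there. A direct photocurrent would begin essentially with the flash, without a synaptic delay, so it should be easy to recognise. It would also tend to decline through the train, whereas the cortex-projecting cells, which are the likeliest to be affected, are the ones that facilitate.

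I also consider whether the classes differ in how other currents mix with the input. Holding at −94 mV should minimise inhibitory current, assuming the usual low-chloride internal solution, and largely blocks NMDA receptors. Fast excitatory currents mostly decay within the 50 ms between flashes. Imperfect clamp of large dendrites will attenuate responses, but normalising to the first response removes much of that. These effects could shift the ratios somewhat, but are unlikely to turn 30% depression into 20% facilitation.

I would conclude that the short-term dynamics of motor cortical input depend on the projection class of the layer 5 target. Under these 20 Hz optical conditions, input facilitates modestly onto cortex-projecting neurons and depresses onto subcortically projecting neurons, so sustained activity shifts relative drive towards the cortex-projecting class. Different release probabilities are a plausible explanation, although these recordings do not establish the mechanism.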